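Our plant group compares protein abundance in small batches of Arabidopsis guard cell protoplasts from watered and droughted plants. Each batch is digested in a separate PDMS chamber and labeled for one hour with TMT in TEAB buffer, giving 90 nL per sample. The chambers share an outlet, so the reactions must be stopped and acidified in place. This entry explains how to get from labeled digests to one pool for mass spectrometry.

A reporter signal identifies its sample only if leftover TMT is inactivated before pooling. Hydroxylamine normally does this, but following it with formic acid inside PDMS can generate bubbles and darken channels. Use Tris, which avoids this even in TEAB.

1. Confirm that each chamber can accommodate 240 nL, because the additions expand the sample about 2.7-fold.
2. Deliver 30 nL of 200 mM Tris at pH 8. This supplies 50 mM of a primary amine to use up the tag.
3. Shake for an hour. The familiar 15 minutes may not even complete mixing.
4. Deliver 120 nL of 10% formic acid for a final 5%. Allow 55 minutes at 40 °C to degrade any acid-cleavable surfactant.
5. Combine the samples and remove salts on C18.

The evidence for the incompatibility is visual and comes from a single platform, so rehearse on a blank chip and confirm with photographs that acid leaves it clear. Also add an unlabeled peptide after a practice quench. Tags on that peptide mean you need a longer or stronger Tris treatment.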